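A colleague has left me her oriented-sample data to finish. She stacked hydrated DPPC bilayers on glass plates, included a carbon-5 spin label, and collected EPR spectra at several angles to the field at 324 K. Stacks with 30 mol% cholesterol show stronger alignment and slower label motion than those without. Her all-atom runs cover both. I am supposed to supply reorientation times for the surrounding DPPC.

Aligned or not, these spectra report the nitroxide. It can slow twofold while neighbouring chains become more ordered at an almost constant correlation time. A fixed-diffusion cone would instead wrongly shorten that time.

I will cross the host's two sn-2 carbon-5 C–H vectors, normalise to u, and fit ⟨P2(u(0)·u(t))⟩ = S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] for each composition. The plateau gives S², and wτ1 + (1 − w)τ2 separately gives the time. Since labs disagree here, I will cross-check with NMR relaxation.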